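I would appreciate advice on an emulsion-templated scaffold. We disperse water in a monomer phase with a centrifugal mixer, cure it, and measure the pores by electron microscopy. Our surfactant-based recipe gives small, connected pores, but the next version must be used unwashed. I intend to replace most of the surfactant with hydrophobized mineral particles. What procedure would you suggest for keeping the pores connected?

The pores in your micrographs are casts of water droplets, and windows appear where the films between droplets open. Surfactant favors those openings, whereas particle shells tend to keep the films intact.

With both present, order matters. Surfactant blended in at the outset can stop a stable emulsion from forming, probably by changing particle wetting. A small dose supplied after all the water may barely penetrate the shells, leaving a sealed foam.

Begin by dispersing particles and initiator in surfactant-free monomer. Your centrifugal mixer is suitable for that, but it may not emulsify the mixture, so switch to shaking. Work in two of three water portions, using 25-second bursts. Next add the surfactant, thinned with an equal mass of monomer from the formulation. Shake in the remaining water, which should offer it fresh interface, and cure.

Experience differs among labs, so test this against addition at the start and at the end, holding the dose constant. Judge by windows in fractured samples, because stability alone does not establish openness, and check cell tolerance on unwashed material.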